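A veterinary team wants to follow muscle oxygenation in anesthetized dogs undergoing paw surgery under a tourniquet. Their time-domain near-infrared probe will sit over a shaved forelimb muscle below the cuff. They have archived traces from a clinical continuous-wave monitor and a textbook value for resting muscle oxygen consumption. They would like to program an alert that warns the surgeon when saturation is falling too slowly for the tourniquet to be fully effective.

**Question 1. Can the information in hand supply the alert threshold?**

It cannot, because desaturation rates depend strongly on the instrument. On resting human forearm, a time-domain system may lose about 4 percentage points per minute where a clinical continuous-wave monitor loses about 11. A borrowed threshold could therefore condemn good tourniquets. An oxygen-consumption calculation can also run much too high, since it describes muscle alone while the reading depends on the sampled tissue and the algorithm. The ability to sense deeper is no assurance of a faster fall.

**Question 2. How should the team obtain usable values?**

They need a canine pilot with their own probe. The human figures have a thin evidence base and cannot serve as norms for dogs.

They should fix the muscle and source-detector separation, measure overlying fat, and record a stable baseline. During scheduled procedures, they should confirm occlusion by loss of the distal Doppler flow signal. They then fit the decline over the first minute, and the recovery from release to the baseline crossing.

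The predicted minimum is baseline minus rate times duration. For illustration, a baseline of 66% and a rate of 3 points per minute would give 54% at four minutes. They should check how long the decline stays straight before extrapolating, and test any proposed threshold against these verified traces. Even then, an alert should prompt a flow check, because a shallow slope alone does not prove failure.

**Question 3. Could an offset make the archive usable?**

That would work only if the disagreement were constant. The team should collect paired readings and plot difference against mean through baseline, occlusion and recovery. A small average bias can hide large gaps at low saturation. They should also inspect the archive for flattening at the monitor's limits. If the difference changes with saturation, the datasets should stay separate.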